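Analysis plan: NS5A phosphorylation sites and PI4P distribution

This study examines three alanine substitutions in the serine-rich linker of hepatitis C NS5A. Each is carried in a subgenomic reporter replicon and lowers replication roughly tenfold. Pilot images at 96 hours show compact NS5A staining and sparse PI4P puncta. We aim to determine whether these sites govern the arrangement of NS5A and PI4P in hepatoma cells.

The primary comparison will be against two domain II mutants with equally reduced replication, since a difference from wild type could reflect low replication alone. Matching requires similar NS5A levels and similar values of R, where R = (96-hour luciferase / four-hour luciferase) / (the same ratio for wild type).

Every imaging session will include test mutants, phosphomimetics, matched controls, wild type and a polymerase-dead background sample. Randomly sampled positive cells will each contribute a punctum count and a median shortest distance to the nuclear outline for both stains. Independent electroporations will be the replicates.

Each readout will be judged separately. A change will count as specific only where the matched controls resemble wild type. Position will carry more weight, because PI4P counts can fall in impaired controls whose distribution remains normal. Specificity will not establish that mislocalization causes the replication defect.

Plasmid results, positive or negative, will be secondary because they can disagree with replicon results. Given mixed findings elsewhere, we will check that our controls behave consistently across repeats.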